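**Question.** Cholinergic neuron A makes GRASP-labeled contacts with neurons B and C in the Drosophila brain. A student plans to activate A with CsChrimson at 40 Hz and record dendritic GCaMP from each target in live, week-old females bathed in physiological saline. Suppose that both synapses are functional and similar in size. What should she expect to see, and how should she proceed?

**Model answer.** The measurement is taken from cells that remain wired to many others. Their activity depends on what suppresses them as well as what drives them, so equal drive need not produce equal signals. B could respond strongly while C, under heavier inhibition, stays at baseline. The student might then wrongly decide that A communicates only with B.

Both targets may respond, but neither is guaranteed to, because inhibition in a living fly can abolish the detectable response even when stimulation is varied. For a silent target, she should incubate the brain for 15 minutes with 50 µM CGP54626 and 150 µM picrotoxin, also testing 300 µM, and record the dendrites again under the drugs. Removing inhibition makes even unconnected cells active, so she must show that any new response is stimulus-locked and absent from identically treated flies lacking retinal.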